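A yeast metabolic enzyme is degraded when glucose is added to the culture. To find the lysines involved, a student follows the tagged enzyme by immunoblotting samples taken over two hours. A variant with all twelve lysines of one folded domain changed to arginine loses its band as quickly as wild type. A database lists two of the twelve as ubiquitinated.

Is that domain excluded?

No. One replacement might protect the enzyme while its companions undo the protection. A blot shows only their net effect. How commonly this occurs is unknown.

Which strains should she make next?

She should change the two database sites separately and as a pair, then repeat the time course. Fewer changes leave less opportunity for interference.

Which lanes deserve attention first?

She should compare equally loaded, pre-glucose samples with wild type before normalizing. A weak starting band makes its loss uninformative, though a strong one cannot exclude interference.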